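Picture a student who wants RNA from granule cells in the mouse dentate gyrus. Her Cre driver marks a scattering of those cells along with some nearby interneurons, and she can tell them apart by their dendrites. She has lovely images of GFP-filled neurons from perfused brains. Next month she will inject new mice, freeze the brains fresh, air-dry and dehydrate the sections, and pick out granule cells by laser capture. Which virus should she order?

She should order Cre-dependent ChR2-YFP or eNpHR3.0-YFP. Freezing and thawing damage membranes, so her soluble GFP would vanish during drying, apparently by leaking out. Fixation hid that weakness. YFP fused directly to a multipass transmembrane protein still outlines somata and dendrites after air-drying, ethanol and xylene. The evidence is qualitative, so she should try unfixed sections first.

Now suppose she needed only somata. Before switching, she should pilot her existing reporter with tissue embedded fresh and sections kept frozen until rapid dehydration. Handled that carefully, EGFP and tdTomato can still mark cell bodies.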